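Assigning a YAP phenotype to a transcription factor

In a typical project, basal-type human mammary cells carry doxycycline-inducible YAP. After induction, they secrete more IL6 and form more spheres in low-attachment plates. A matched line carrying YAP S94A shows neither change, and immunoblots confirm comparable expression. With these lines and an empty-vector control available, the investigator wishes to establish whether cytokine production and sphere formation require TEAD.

The decisive experiment is to remove TEAD from cells expressing wild-type YAP. S94A weakens association with both TEAD and serum response factor (SRF), and it can abolish IL6 and sphere responses that TEAD depletion increases. Alone, it shows only that the mutated region is needed, however normal its expression and localization.

1. Measure the TEAD paralogs and silence the expressed ones together, for example with stable shRNA against TEAD1, TEAD3 and TEAD4.
2. Prepare vector and wild-type YAP cells with control or TEAD shRNA, adding SRF shRNA if feasible. Give all groups doxycycline. Avoid hyperactive YAP, whose anchorage-independent growth can distort sphere counts.
3. Confirm that CYR61 and ANKRD1 decrease. Otherwise, the test cannot be interpreted. Do not rely on CTGF, which responds to both factors.
4. For each readout, subtract vector from YAP within each shRNA background. Divide the knockdown effect by the control effect, and examine the raw values for altered baselines.
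5. Read a ratio near zero in healthy cells as support for a requirement, and a ratio near or above one as evidence against it. Values between suggest partial dependence or incomplete depletion.
6. Restore shRNA-resistant TEAD to check specificity. Include versions unable to bind DNA or YAP to learn whether the transcriptional complex is involved.
7. If TEAD proves dispensable, nominate other factors by target-set enrichment among genes induced within hours of YAP activation, and deplete each. Test whether S94A weakens binding to the candidate and whether losing the candidate lowers YAP occupancy at target promoters.

Evidence for the SRF mechanism is limited, and these responses should not be assumed in luminal cells. Knockdown leaves open a role for residual TEAD, and binding assays with cell-derived protein do not establish direct contact. Because many YAP outputs do need TEAD, reach a separate verdict for each phenotype.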